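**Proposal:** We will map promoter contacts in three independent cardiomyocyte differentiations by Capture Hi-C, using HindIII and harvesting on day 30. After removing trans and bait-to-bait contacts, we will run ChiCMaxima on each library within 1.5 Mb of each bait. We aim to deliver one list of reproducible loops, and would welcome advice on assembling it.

**Review:** You will need to define when peaks from separate, shallow samples count as the same. Sampling noise displaces a maximum, so a definition finer than that displacement rejects real repeats. A cardiomyocyte loop could appear on three neighbouring fragments in your three libraries and vanish from a simple intersection.

Exact agreement can be below 10% for ChiCMaxima even with good material. Switching to GOTHiC might bring it near 50% without improving the loops. Instead, compute nearest-call distances for each bait between replicates, and let their distribution set a tolerance, with 20 kb as the starting value. Keep calls supported within it in all three, and describe them as regions too wide to specify single enhancers. Because findings differ between groups, verify the choice: give exact and tolerant rates with denominators, and see whether offset calls share peaks in normalized, smoothed profiles.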